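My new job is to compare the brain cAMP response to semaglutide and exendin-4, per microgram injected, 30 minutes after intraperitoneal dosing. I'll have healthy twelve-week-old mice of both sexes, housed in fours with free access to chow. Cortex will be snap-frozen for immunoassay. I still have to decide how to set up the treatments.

I'm inclined to give both drugs one dose, which raises the question of whether it suits them equally. A candidate pushed beyond its tolerated range can look worse than it is. In neonatal mice after hypoxia-ischaemia, semaglutide can cause lasting hypoglycaemia and deaths at a dose where exendin-4 doesn't, probably cancelling its protection. There I'd measure glucose and retest lower with glucose support.

But that depends on vulnerable animals. Mine are uninjured, fed adults, in which these drugs rarely cause hypoglycaemia, because their stimulation of insulin fades as glucose falls.

So I'll match the doses by weight, using an ordinary adult amount, and include vehicle controls. I'll randomise within each sex and stagger injections so that every cortex is collected at 30 minutes.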